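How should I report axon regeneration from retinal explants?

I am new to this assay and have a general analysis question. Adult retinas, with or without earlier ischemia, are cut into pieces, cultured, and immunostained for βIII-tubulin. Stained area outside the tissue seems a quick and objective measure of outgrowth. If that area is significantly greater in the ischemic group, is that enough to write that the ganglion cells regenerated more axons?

No, because the same result can arise from glia alone. More Müller cells and astrocytes move out of previously ischemic tissue, and βIII-tubulin is present in some of them.

To support a claim about axons, co-label with GFAP and a nuclear dye. Examine the complete edge of similarly sized explants without knowing their group. At 200 µm out, count each thin, continuous fiber that is positive for tubulin and negative for GFAP. Neither shape nor distance reliably replaces that marker check. Average about five to eight attached explants into one value per retina, and compare eyes from the same animal.

You can also audit an area result by classifying the signal as axonal, glial, or uncertain, using confocal sections where fibers and glia touch. Be confident in an axonal increase when it holds with the uncertain portion both included and left out, and the crossing counts point the same way. Even then, describe it as regrowth in culture, since the assay does not demonstrate regeneration in the living eye.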